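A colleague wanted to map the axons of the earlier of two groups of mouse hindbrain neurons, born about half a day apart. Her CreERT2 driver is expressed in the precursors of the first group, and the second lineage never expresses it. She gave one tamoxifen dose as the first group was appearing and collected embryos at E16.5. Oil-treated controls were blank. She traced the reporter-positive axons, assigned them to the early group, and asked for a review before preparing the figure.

The assignment is sound. With groups born so close together, the thing to check is whether both make Cre while the drug is present. Tamoxifen acts for at least a day, so a shared driver would expose both to recombination. If that driver were stronger in the second group, an early dose could label mostly late neurons. She would then need to delay dosing across litters and see which projections lost label first, or change drivers.

Here the second lineage never expresses the driver. Lingering tamoxifen has no CreERT2 to act on in those cells, so the selectivity does not depend on the drug clearing in time. Her single dose is appropriate, and a series of later doses would add nothing to this assignment. The blank oil controls address recombination without drug.

She should prepare the figure as planned, state the dose and its timing, and describe the labelled axons as projections of the early group.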